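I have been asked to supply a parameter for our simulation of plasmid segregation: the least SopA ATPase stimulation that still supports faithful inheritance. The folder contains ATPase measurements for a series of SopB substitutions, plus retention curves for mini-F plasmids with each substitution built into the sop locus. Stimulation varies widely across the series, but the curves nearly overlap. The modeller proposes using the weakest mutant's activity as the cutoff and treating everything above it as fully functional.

These curves come from plasmids that make their Sop proteins right beside sopC, an arrangement that can tolerate badly weakened SopB. Efficient local loading might explain that, though the cause is unsettled. I therefore cannot equate overlapping curves with equal function, and a constitutive promoter is unlikely to separate them.

I need a second dataset. I'll move each whole operon onto a compatible low-copy vector and follow a mini-F retaining sopC without sopAB or killing genes. After checking empty vector and adjusting expression until wild type gives full stability, I'll passage with selection for the supplier alone, plating early. Carrier fractions n generations apart give me loss per generation, L = 1 − (Fₙ/F₀)^(1/n).

For each layout, I'll plot mutant/wild-type loss against wild-type/mutant activity and mark the partition-free ceiling. Before blaming stimulation, I need comparable protein and copy levels, with intact DNA binding, SopA binding and self-association.

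The modeller will get natural loss rates and a sensitized ranking, but no cutoff. Neither layout fixes a minimum, and deficits inside cells may differ from those in vitro.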